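Dear student,

Someone skimming images of virus-treated bacteria could decide that a mutant makes perfectly good biofilm when it makes none. Its cells merely clump, possibly pushed together by polymers from their burst neighbours. Software sees a dark patch either way, whereas a stain for biofilm matrix can separate the two.

A plant virologist can be fooled as easily. Geminivirus particles are two shells fused together, but certain defective mutants produce separate shells in pairs, probably held by DNA. Unless you examine the junction, assembly looks normal. Both mistakes come from accepting a familiar profile as proof of how something was built.

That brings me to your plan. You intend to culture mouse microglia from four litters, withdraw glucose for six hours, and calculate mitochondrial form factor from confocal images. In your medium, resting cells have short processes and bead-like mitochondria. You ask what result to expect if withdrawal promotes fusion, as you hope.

You would also be deducing construction from appearance, which lets imitations count as successes. A tubule is your true biofilm or twin particle. Huddled fragments are your clumps, and a mitochondrion pinching apart is your pair of shells. Beads score near 1, a rod three times its width about 1.5, and two touching beads 2. Expect a rise if you are right, then, but you could get one if you are exactly wrong.

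Near-round mitochondria can score higher as they fragment, probably because they bud. The evidence is slim and comes from macrophages, so in microglia I only suspect it. A stain for mitochondria would label both candidates, so you need their size instead. Reserve cells from every litter for electron microscopy at six hours. Measure the longest span of 100–150 profiles per condition, and compare distributions as well as litter means. Claim elongation only if profiles are longer and tubules continuous. If they are smaller, your result points to fragmentation.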